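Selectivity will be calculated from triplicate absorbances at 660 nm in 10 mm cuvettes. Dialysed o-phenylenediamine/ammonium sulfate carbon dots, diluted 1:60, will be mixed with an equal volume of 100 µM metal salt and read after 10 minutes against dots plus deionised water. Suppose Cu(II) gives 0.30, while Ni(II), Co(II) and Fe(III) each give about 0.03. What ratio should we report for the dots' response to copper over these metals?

Your metals each start at 100 µM and fall to 50 µM on mixing, while the dots end up at 1:120 in both sample and reference. Nothing is removed after that, so each metal can remain free, react with the dots or hydrolyse. The dots' original absorbance is cancelled by your reference.

The free ions deserve a check, because these salts are coloured and the reference contains none. At 660 nm, however, hydrated copper, nickel and cobalt have absorption coefficients of roughly a few per molar per centimetre or less. Even allowing a generous value of 10, a 50 µM solution in your 1 cm cell contributes only 0.0005. That is under 2% of the smaller readings and under 0.2% of copper's. A salt would need a coefficient of 600 to account for 0.03 by itself, and dissolved iron(III) also falls far short at this wavelength.

Hydrolysis matters most for iron(III), which can form hydroxide colloids and acidify an unbuffered mixture. Some iron may therefore never reach the dots, although any colloid should contribute little at 660 nm at this dilution. This is part of how iron behaves in water under your assay conditions. It would complicate a comparison of binding constants, but you are comparing responses to equal amounts of added metal.

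That leaves metal interacting with the dots as the reasonable source of the absorbance. Since the readings are already referenced to dots plus water, there is no further dot background to subtract, and the shared dilution and path length cancel in the ratio.

You should report 0.30/0.03, or about 10:1 for Cu(II) over each of Ni(II), Co(II) and Fe(III), described as the response ratio at 660 nm after 10 minutes with 50 µM added metal.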